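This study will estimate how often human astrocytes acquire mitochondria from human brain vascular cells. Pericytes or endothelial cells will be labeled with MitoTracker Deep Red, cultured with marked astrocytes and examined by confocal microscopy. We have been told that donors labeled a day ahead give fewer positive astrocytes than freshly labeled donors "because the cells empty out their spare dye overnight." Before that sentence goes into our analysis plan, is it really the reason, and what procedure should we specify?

**Rationale.** That explanation is possible but has not been demonstrated. Resting donors may shed internal dye that rinses leave behind, or they may simply fade somewhat, so that continuing leakage falls below detection. The plan will therefore state only the effect. With too short a washout, these donors stain astrocytes passively, which inflates apparent transfer. After about 24 hours, passive staining virtually disappears and donor mitochondria are still visible.

**Donor preparation.**

1. One day ahead, we will incubate attached donors for 20 minutes in complete growth medium containing 100 nM MitoTracker Deep Red FM.
2. We will rinse thoroughly with PBS, follow with five washes of growth medium, and leave the cells in dye-free growth medium for about 24 hours.
3. We will then rinse with PBS, trypsinize, centrifuge and wash the pellet twice.
4. Counted donors will be combined 1:1 with marked astrocytes.

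**Control.** Donors rested for 1 hour, donors rested for 24 hours and unstained donors will each condition medium for as long as the co-culture lasts. Astrocytes will receive the filtered media and be imaged at the study's settings, with unstained-donor medium defining background.

**Decision rule.** Signal from the 1-hour medium alone will confirm our schedule. Signal from the 24-hour medium will prompt a lower dose, a longer washout or a genetic label. If both match background, a shorter rest may be adopted.

**Outcome.** We will report the fraction of astrocytes with labeled mitochondria inside them in confocal stacks. Because position does not establish origin, we will also follow mitochondria between cells by time-lapse imaging and repeat key comparisons with a mitochondrially targeted fluorescent protein.

**Wording.** The proposed sentence will be replaced with: "Donors will be rested in dye-free medium for 24 hours to minimize passive staining of astrocytes."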